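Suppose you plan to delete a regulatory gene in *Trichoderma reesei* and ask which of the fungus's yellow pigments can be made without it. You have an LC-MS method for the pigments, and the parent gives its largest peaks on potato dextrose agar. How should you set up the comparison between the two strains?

Each peak reflects a strain growing on a medium, so the ratio R = mutant area / parent area describes that medium alone. Hence R near 1 cannot establish independence elsewhere, however large the peaks. In laboratory *Aspergillus niger* lacking LaeA, high-yielding yeast extract sucrose agar can hide losses seen on Czapek yeast autolysate agar. For *Trichoderma*, such masking is only a risk, and the revealing medium could differ. Calculate R from triplicates on at least two contrasting media where the parent makes the pigment, and limit any claim of independence to those media.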